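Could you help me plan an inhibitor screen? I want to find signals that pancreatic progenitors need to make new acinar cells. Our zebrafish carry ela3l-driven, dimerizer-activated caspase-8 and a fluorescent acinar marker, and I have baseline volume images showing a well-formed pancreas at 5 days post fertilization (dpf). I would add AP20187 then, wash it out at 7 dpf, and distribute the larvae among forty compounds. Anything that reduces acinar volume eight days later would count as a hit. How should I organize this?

Move the ablation to 7–9 dpf before you screen anything. Acinar tissue keeps multiplying quickly until about 7 dpf, however mature it looks. Your schedule would leave around five percent of it, probably because young cells begin expressing caspase only after the drug is gone. The remnant soon expands, so your hits could simply be inhibitors of acinar division, while compounds that block progenitors could be missed. Your endpoint would give no warning, since either schedule returns to roughly a quarter of normal volume by day 8.

Set up the assay in this order.

1. Give 5 µM AP20187 at 7 dpf and remove it at 9 dpf. Keep vehicle-treated siblings under the same conditions.
2. In a run without inhibitors, collect larvae at washout and every second day through day 8. Label each group with EdU for its final 48 hours.
3. Express acinar volume as a fraction of that in siblings of the same age. Assess the kill at days 2–4, because dying tissue is still present at washout.
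4. Count acinar cells with a nuclear reporter so that fluorescent clumps are not scored as survivors. Verify the loss by qPCR for ela3l and trypsin.
5. Require almost no EdU-labeled reporter cells through day 4. If there are many, start later. A higher dose cannot reach cells that have yet to express the construct.
6. Once the assay passes, add compounds at washout. Expect about four quiet days followed by faster recovery at days 6–8. Compare each compound with ablated vehicle controls, and give it to unablated fish to detect general growth effects.
7. Stain fish treated with promising compounds for carboxypeptidase A to examine the handful of ela3l-negative cells that persist in the pancreatic head.

Those cells probably supply the new tissue, but this is unconfirmed. Describe your hits as blocking recovery until permanent lineage tracing identifies the source.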